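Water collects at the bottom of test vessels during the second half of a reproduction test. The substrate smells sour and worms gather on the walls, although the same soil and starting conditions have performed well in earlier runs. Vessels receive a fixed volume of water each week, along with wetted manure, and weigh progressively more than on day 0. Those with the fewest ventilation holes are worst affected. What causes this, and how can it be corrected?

The vessels are being overwatered. The weekly water and wet manure add more than evaporates, especially under lids with few holes, so the bottom becomes waterlogged and anaerobic and the worms climb out. Uneaten manure can add to the souring, so look for leftovers.

- Stop watering until each vessel returns to its target weight, which is the day 0 weight adjusted for food added and adults removed. Then weigh weekly and replace only the loss.
- Give all lids the same, more generous ventilation, using fine mesh to retain juveniles.
- Count the water in the manure as part of the top-up, and remove mouldy leftovers. In the standard Eisenia test, feed about 5 g weekly, less if uneaten, with a last feed when adults are removed on day 28.
- Let the excess evaporate under mesh, because draining can remove test substance and hatchlings.

The smell should fade and the worms should burrow again within days of reaching target weight. Record the deviation, and check final moisture and pH. Under OECD 222, controls need at least 30 juveniles each, a coefficient of variation no greater than 30%, and adult mortality no greater than 10%. Repeat the test if they fail or if waterlogging differed among treatments, since that confounds the dose response.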